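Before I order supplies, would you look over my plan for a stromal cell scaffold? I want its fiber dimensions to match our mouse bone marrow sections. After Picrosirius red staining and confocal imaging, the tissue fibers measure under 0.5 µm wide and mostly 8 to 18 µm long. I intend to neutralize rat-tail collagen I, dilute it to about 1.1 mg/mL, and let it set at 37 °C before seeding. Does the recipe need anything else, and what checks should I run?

Your recipe suits this target. Ordinary collagen gels become a poor match when the tissue has long, thick bundles, as perimysium, lung and bone do. In those cases, even gelation at 4 °C tends to be insufficient, and you would crowd the collagen with 8 kDa polyethylene glycol at 100% fractional volume occupancy. Larger versions of that polymer give progressively smaller fibers, and uncrowded collagen gives the smallest. Your fibers are below 0.5 µm in width and 20 µm in length, which is already the uncrowded range, so proceed as planned.

1. Keep the collagen, buffers and tubes on ice so that assembly does not begin while you pipette.
2. Neutralize the acid stock to pH 7.5, adjusting it to physiological salt and 2.25 mg/mL collagen.
3. Dilute it with an equal volume of PBS to reach about 1.1 mg/mL. Mix gently to avoid bubbles. If you later want cells inside the scaffold, introduce them at this stage.
4. Dispense into glass-bottomed dishes and leave them undisturbed for one hour in a humidified 37 °C incubator.
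5. Rinse carefully with PBS, cover with medium, and seed the stromal cells. Reserve a few cell-free gels for measurement.
6. Collect confocal reflectance images from several fields per gel, using the pixel size and field size you used for the marrow.
7. Put both image sets through one ridge-detection pipeline and compare the distributions of length and width.

Widths this small approach the optical resolution limit, so treat the thinnest values cautiously, and flag fibers that leave the frame because their lengths will be underestimated. Collagen lots vary, which makes it worth repeating the imaging when you open a new one.

Record the gel stiffness alongside the fiber measurements, since stromal cells respond to both. If density or alignment matters to your question, assess it separately. Once the fiber distributions agree reasonably with your sections, you can start the cultures.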